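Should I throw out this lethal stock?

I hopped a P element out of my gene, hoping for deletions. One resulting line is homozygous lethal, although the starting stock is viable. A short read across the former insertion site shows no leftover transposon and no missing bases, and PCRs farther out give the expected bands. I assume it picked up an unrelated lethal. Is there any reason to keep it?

Keep it. Such lines can have a few bases inserted or deleted 1–2 kb away, beyond your read and too small to shift a band. How often this happens is unknown.

Using a GFP balancer, collect nonfluorescent embryos. Sequence overlapping amplicons covering the entire gene, its promoter and at least 2 kb either side of the site. Do the same for the parental stock, so you can discount existing polymorphisms, and confirm new changes by independent PCR. Also cross to a spanning deficiency, since failure to complement places the lethal in that region.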